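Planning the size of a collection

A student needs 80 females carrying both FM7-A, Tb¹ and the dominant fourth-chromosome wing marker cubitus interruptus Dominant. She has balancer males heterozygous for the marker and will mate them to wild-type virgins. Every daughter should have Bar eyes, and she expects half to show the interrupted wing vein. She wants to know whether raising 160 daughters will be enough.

It probably will not. FM7-A consists of two separable chromosomes: Ts(1), bearing Bar and Tubby, and Ts(4), an unmarked fourth bearing the rDNA and essential X-tip genes. A balancer male needs both, so these fathers are Ts(1)/Y; Ts(4)/marker. Homozygous marker fathers cannot be bred to improve the yield.

A daughter who receives the marker normally misses Ts(4), has only one X tip, and may survive less well. The wanted fraction of daughters is

p = tv/(tv + 1 − t),

where t is the proportion of Ts(1) sperm carrying the marker and v is the relative survival of marked daughters. Setting both to 0.5 for illustration gives one third, so 80 females require about 80/p = 240 daughters.

Neither input is secure. The survival figure is rough, and t has not been measured. Because rDNA mediates X–Y pairing, Ts(4) might tend to segregate away from the Y, making marked daughters far scarcer. The student should run a pilot, count the sexes separately, and divide 80 by the lower confidence limit for p.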